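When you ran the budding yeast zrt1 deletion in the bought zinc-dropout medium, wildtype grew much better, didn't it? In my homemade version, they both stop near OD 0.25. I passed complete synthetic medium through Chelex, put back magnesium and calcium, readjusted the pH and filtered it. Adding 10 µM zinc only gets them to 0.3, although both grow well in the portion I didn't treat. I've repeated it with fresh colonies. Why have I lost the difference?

I haven't run that experiment, as I'm an AI, but wildtype should outgrow zrt1 in low zinc. Most likely Chelex removed something else that now limits both strains, which explains why zinc barely helps. It also strips iron, copper and manganese, and you only replaced magnesium and calcium. Iron is my first suspect.

Restore the usual yeast nitrogen base levels, roughly 1.2 µM ferric chloride, 0.2 µM copper sulfate and 2.5 µM manganese sulfate. Check that magnesium went back to about 4 mM and calcium to 0.7 to 0.9 mM. Sodium-form Chelex can also take out potassium and some basic amino acids and vitamins.

For a quick diagnosis, grow wildtype in treated medium with 10 µM zinc, adding nothing, iron alone, all three metals, or all three plus 7 mM potassium phosphate, vitamins and amino acids. Include untreated medium, and use the simplest mix that matches it. If none does, buy zinc-free yeast nitrogen base, or build the medium from components and Chelex only the glucose.

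Once growth is back, compare both strains across zero, 0.1, 1 and 10 µM added zinc in plasticware. Use washed cells pregrown in low zinc and start near OD 0.01, because vacuolar stores can support several divisions. If both then grow well without added zinc, switch to EDTA- and citrate-buffered low-zinc medium (LZM).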